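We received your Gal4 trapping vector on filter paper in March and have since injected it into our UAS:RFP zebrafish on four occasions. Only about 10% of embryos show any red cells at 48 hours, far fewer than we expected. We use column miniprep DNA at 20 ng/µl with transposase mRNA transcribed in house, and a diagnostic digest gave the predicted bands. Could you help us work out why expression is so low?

My first suspect is the transposase mRNA, since a trap needs to integrate to express. Only some insertions trap an active gene, but most embryos should still have a few red cells by three days.

Run an excision PCR on about ten embryos at 10 hours, with DNA-only controls. If excision is weak, make fresh capped mRNA, check it on a gel and freeze single-use aliquots. Inject 1 nl at 25 ng/µl into the cell at the one-cell stage. Phenol/chloroform extract the plasmid too, because miniprep RNase can destroy the mRNA.

If excision is good, test the reporter with a ubiquitous Gal4 plasmid. UAS lines can silence, and a heterozygous parent halves your positives, so switch to proven carriers if needed.

If both pass, check which activator your version carries. Gal4FF without its own start codon may be too weak as a fusion, so inject a Gal4-VP16 version alongside and switch if it's brighter. Once expression is good, raise the brightest 20 to 30% and screen their offspring.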